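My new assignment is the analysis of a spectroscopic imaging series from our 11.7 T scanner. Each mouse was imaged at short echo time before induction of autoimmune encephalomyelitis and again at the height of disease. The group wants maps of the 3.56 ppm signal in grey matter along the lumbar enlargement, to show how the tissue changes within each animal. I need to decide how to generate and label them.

These voxels lie where glycine is abundant and seems to outweigh myo-inositol at 3.56 ppm. Cord lines are broad even at this field, so integration would merge the two. I need both simulated for our sequence before fitting anything. Myo-inositol may prove too uncertain to map, so I will mask estimates with Cramér-Rao bounds above roughly 15%, remembering that masked does not mean unchanged. Any brightening gets the provisional label "probably glycine, possibly some myo-inositol". Calling it a gliosis map would take independent evidence from astrocyte and microglial stains.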